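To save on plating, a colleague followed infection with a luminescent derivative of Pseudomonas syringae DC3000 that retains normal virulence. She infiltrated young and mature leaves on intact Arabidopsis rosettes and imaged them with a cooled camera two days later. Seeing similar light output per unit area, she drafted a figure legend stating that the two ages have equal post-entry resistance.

The legend claims more than the images show. The reporter strain still makes coronatine, which activates jasmonate signaling and dampens salicylic acid defenses. That is the likely, though unproven, reason DC3000 can multiply equally at both ages while a coronatine-deficient mutant does better in young leaves. A camera inherits this problem from the strain.

The essential addition is an existing coronatine-deficient strain, run beside its parent and treated as the primary comparison. If no matching luminescent version is available, plate both.

Infiltrate each at OD600 0.0002 in 10 mM MgCl₂ and verify equal delivery. Read at 48 hours, calibrating light against colony counts for each age and strain, because mutant populations may approach the detection limit. Estimate young minus mature mean log₁₀ CFU/cm² with confidence intervals, and test the age × strain interaction. Extra growth in young leaves with only the mutant points to masked resistance.

Reports of this pattern are mixed, so check it across three independent runs. Meanwhile, the legend should describe only similar signal from this strain.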